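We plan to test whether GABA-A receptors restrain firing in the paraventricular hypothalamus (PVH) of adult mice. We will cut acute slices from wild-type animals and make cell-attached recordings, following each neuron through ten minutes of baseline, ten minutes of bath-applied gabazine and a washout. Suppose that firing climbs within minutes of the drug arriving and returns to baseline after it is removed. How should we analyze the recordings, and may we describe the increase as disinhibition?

A reversible increase will be reported as disinhibition.

That reading needs more support when inhibition is removed genetically over weeks. Deleting the GABA-A γ2 subunit in the adult mouse PVH causes apoptosis by eight weeks and tissue loss by twelve, so a late phenotype could reflect missing neurons, and recordings sample only the survivors. Here, no gene is deleted, and the same living neuron supplies the baseline, the response and the recovery within one session. Cell loss cannot explain a rise and fall in that neuron's own firing.

The analysis will proceed as follows.

1. Set the inclusion criteria before looking at drug responses. Require a stable seal, a steady baseline and spikes that are clearly distinguishable from noise. Retain cells that meet these criteria even if they do not respond.
2. Record one neuron per slice, so that every baseline precedes any drug exposure. Hold temperature and perfusion rate constant.
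3. Count spikes during the last three minutes of baseline, drug and washout, using the same washout duration for every cell. Divide each count by 180 seconds to obtain a rate in hertz.
4. Calculate each neuron's response as its drug rate minus its baseline rate. Calculate the residual change as its washout rate minus its baseline rate. Use differences because ratios exaggerate changes in nearly silent cells.
5. Apply the same calculations to interleaved vehicle recordings, which measure drift over the session.
6. Compare gabazine and vehicle responses with a mixed model that includes mouse as a random effect, since cells from one animal are not independent.
7. Plot all three rates for each neuron, and report the mean effect, its confidence interval and the numbers of cells and mice.

If the increase exceeds vehicle drift and reverses on washout, we will conclude that GABA-A inhibition restrains PVH firing in these slices.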